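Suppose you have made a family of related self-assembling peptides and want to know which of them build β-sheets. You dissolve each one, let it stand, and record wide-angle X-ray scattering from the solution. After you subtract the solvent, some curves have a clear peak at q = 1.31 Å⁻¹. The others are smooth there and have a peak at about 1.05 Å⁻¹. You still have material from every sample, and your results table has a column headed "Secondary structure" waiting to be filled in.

Start by converting the positions with d = 2π/q. You get 4.8 Å, the familiar distance between β-strands, and 6.0 Å. You may now want to write "no β-sheet" beside the second group. But β-sheet fibrils can give no 4.8 Å reflection at all, so you could misclassify every one of those samples.

Why? Reflections depend on the whole lattice as well as on the distance between neighbors. If peptides pack obliquely, strands can stay 4.8 Å apart without producing a peak at that spacing. The 6 Å peak may be lamination, the distance between stacked sheets. You learned 8–12 Å for that distance, but sheets with small side chains can sit closer. So far, you know only that the packing differs.

The step that matters most is amide I infrared spectroscopy. Remove trifluoroacetate, which absorbs in that region, and measure in D₂O. Match concentration, acidity, counterion and age to the scattering sample, because assemblies can reorganize over days. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹.

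Next, look for fibrils by cryo-electron microscopy and small-angle scattering. A peptide that has failed to assemble should give no fibrils, very little scattering and no β-sheet band.

Then fit the small-angle curves with an elliptical cylinder and compare cross-sectional areas, πab, where a and b are the semiaxes. Thicker fibrils, bundling, phase separation or a new sharp peak at a longer spacing would support altered packing.

If infrared and imaging agree, write "differently packed β-sheets," with lamination as a tentative assignment. With only the wide-angle curves, write "different packing, possibly sheet stacking, β-sheets not excluded." If the infrared band is missing too, consider other conformations, since a 6 Å peak proves no particular structure.

Bear in mind that the evidence comes from few peptide families. Oblique packing and the stacking assignment are proposals, which you would test by diffraction from aligned samples.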